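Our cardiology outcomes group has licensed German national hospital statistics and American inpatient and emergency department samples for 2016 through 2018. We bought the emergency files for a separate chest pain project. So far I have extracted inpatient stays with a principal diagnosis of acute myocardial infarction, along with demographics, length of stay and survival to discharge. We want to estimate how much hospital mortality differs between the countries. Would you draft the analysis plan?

You will need those emergency files. Germany normally bills a death shortly after arrival as an inpatient stay, while an American hospital may bill it as an outpatient visit. Inpatient files alone therefore flatter the United States. The omitted patients are a tiny fraction of cases, but all of them died, so they can account for roughly a tenth of deaths.

1. Confirm how each source records deaths before admission, and tabulate deaths by length of stay. Expect around a quarter or more on the arrival day when recording is complete. A much smaller share suggests omissions.

2. Calculate conventional mortality as D/N, where N is inpatient cases and D is their in-hospital deaths within 30 days. Apply the sampling weights to American counts. Avoid shortening follow-up to a few days, which is likely to magnify the bias.

3. Count E, the American emergency patients who died without admission and had infarction as their first-listed diagnosis. Recalculate American mortality as (D + E)/(N + E). This is the essential correction. Do not add patients transferred onward, who should appear as inpatients elsewhere, or those sent home, whose infarction was probably ruled out.

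4. Standardize both versions to a common age and sex distribution. Retain inpatient transfers throughout, and examine their exclusion separately.

5. Check whether adding E brings the countries' day-zero death shares closer together.

6. As a cross-check, return to the original inpatient files and remove all same-day stays in both countries. Calculate (D − D0)/(N − N0), where N0 counts those stays and D0 their deaths. Make sure zero-day stays have not been rounded up. The standardized ratio should resemble the one obtained by adding E.

7. Repeat within ST-elevation infarction, since case mix differs.

Publish the conventional and aligned ratios together. Any remaining gap may reflect severity, coding, length of stay or prehospital deaths, so it does not establish better care.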